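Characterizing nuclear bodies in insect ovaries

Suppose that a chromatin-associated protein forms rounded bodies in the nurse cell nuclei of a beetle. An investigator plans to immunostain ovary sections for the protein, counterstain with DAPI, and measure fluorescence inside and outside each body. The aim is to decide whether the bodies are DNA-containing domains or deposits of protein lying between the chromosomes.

Weak DAPI fluorescence is insufficient grounds for calling an unfamiliar body DNA-free. In wild-type Tetrahymena thermophila, 14–16 hours after mating types are mixed, heterochromatin bodies marked by Pdd1p stain poorly with the dye. They nevertheless contain DNA and stain intensely with an anti-DNA antibody. Whether beetle nuclear bodies behave this way is an open question, so the antibody serves as a first test, with controls in the tissue itself.

1. Define the bodies by their protein marker. Selecting them as holes in the DAPI image would mix them up with nucleoli, which are in fact DNA-poor.

2. Co-stain the sections with an anti-DNA antibody, using a fluorophore well separated from that of the marker. This is the most important addition, because it lets DNA be detected independently of DAPI. Substituting Hoechst or propidium iodide is not an established remedy.

3. Digest a neighboring section with DNase, and process another without the anti-DNA antibody. Both should lose the signal. Any persistent fluorescence must be explained before the staining is attributed to DNA.

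4. Confirm that ordinary chromatin is labeled in the test section. If the antibody has failed to reach the nucleus, a negative body means nothing.

5. Subtract background and express each body's signal relative to the surrounding chromatin, separately for each label. These ratios describe staining and should not be converted to DNA concentrations.

6. Where a candidate sequence is available, look for it by FISH. In Tetrahymena, the eliminated element Tlr1 supplies this evidence, but the beetle requires its own probe. Hybridization locates that sequence without measuring total DNA.

Describe bodies that are weak with both labels as showing little detectable DNA under these conditions. Classify those with specific, DNase-sensitive antibody staining as containing DNA, however dark they appear with DAPI.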